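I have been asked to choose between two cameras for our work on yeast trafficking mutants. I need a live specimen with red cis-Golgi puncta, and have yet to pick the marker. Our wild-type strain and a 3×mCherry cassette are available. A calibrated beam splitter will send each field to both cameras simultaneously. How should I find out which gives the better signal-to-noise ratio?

The obvious choice, Anp1, means hanging a large label on a working enzyme, and bulk can impair function. In a mutant such as ecm9Δ, that probably explains why the tagged strain is so hard to make. Anp1 is also depleted from that Golgi, which could distort a comparison between strains.

But I am comparing detectors. The tag may well weaken Anp1 a little, yet both cameras will see the same puncta at the same instant. The enzyme's condition cannot favour either.

I will tag Anp1 at its C-terminus in the wild type, as usual, record matched exposures, and compare signal-to-noise ratios punctum by punctum.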